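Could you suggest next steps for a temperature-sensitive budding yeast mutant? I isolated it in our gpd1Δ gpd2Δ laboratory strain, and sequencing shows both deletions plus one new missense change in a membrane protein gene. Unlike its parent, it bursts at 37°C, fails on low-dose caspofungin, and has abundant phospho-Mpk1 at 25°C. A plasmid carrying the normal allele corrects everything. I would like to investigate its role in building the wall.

Go ahead with a wall defect as your working model. These symptoms can mislead when a mutant accumulates glycerol, because the resulting pressure stresses even a fortified wall. Your strain, however, lacks both GPD1 and GPD2. Its main route to glycerol is already blocked and it still bursts, so there is no reason to detour into glycerol export.

Start by measuring glucan, mannan and chitin in cells grown at 25°C and after a temperature shift short enough to precede extensive lysis. Use the gpd1Δ gpd2Δ parent as the reference throughout, and include the complemented mutant so that differences can be attributed to the missense change.

Next, stain with calcofluor white and watch where cells rupture. Failure at small buds would direct you toward wall synthesis during polarized growth, while failure at the neck would suggest septum formation or cell separation. Localize a functional tagged version of the protein as well. Extra chitin is often compensatory, so choose your enzyme assays according to whichever polymer is depleted.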